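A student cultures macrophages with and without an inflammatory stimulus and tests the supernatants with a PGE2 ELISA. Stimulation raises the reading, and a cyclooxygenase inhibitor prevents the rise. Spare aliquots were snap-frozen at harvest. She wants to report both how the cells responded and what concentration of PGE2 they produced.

**Question 1. Which of her aims do the data support?**

They support a rise in overall prostaglandin output. The absolute PGE2 value may be notably too high, probably because the antibody also recognizes other cyclooxygenase products. The inhibitor removes those as well, so it cannot demonstrate specificity.

**Question 2. How should she obtain the concentration?**

She should use isotope-dilution liquid chromatography with tandem mass spectrometry (LC-MS/MS). She adds a known 2–3 ng of PGE2-d4 per mL, extracts the lipids, and separates them on a C18 column. Authentic standards must show that PGD2 elutes apart from PGE2, since their mass transition is identical. A standard curve turns the PGE2/PGE2-d4 area ratio into nanograms, which she divides by the original volume.

**Question 3. Could she simply apply someone else's correction factor?**

No. The lipid mixture changes with cells and treatments, and evidence for the overestimate is mixed across laboratories. She should calculate ELISA/LC-MS/MS ratios from her own paired aliquots. Ratios near one would justify using the kit in her system.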